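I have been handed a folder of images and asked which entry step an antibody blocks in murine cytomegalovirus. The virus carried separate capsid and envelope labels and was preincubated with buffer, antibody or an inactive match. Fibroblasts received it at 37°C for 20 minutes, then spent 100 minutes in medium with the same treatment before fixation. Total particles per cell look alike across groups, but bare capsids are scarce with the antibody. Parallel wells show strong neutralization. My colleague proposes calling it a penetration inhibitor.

My first question is what those equal counts measure. Had the virus been bound on ice, they might reflect little more than tethering to heparan sulfate. An inhibitor can leave that intact and still reduce firm attachment in the warm, so I would need another experiment.

These cells met the virus at 37°C, however. Stable attachment had its chance to fail, and the counts already include it. I can take them at face value and analyze the folder in the ordinary way.

First, I will count all particles per cell, on the surface and inside, using the same thresholds for every group. The inactive protein should resemble buffer.

Second, I will divide the antibody count by the control count to get A. From the look of the images, I expect a value near one, but I want its spread across replicate wells.

Third, I will calculate the fraction of capsids with no envelope signal in each group. The treated fraction divided by the control fraction gives P. Normal A with low P supports my colleague's reading.

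Fourth, I will multiply A by P to estimate relative capsid delivery and set it beside relative infection. If they roughly agree, reduced penetration accounts for the neutralization. If infection is far lower, I will say that part of the effect is unexplained.

Finally, if we want independent support, we can bind untreated virus in the cold, add antibody, warm the cells and give a short polyethylene glycol pulse. Recovery of infection without an increase in controls would point to fusion or the uptake before it.

I see no reason to repeat the binding experiment. Provided the numbers match the images, I will write that the antibody inhibits penetration without reducing particle retention at 37°C. I will limit that statement to fibroblasts, since other cells may behave differently.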